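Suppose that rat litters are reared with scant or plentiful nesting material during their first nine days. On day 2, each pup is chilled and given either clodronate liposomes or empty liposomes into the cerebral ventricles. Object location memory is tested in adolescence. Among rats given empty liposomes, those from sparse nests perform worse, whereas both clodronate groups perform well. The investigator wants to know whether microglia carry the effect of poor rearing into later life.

These four groups cannot settle the question, because none experienced poor rearing alone. Newborn microglia engulf empty liposomes and may be altered by them, and chilling and injection are further challenges. Clodronate could therefore be preventing a deficit that the experiment helped create.

Run uninjected, saline, empty liposome and clodronate groups under both rearing conditions. For each treatment and sex, calculate the sparse-nest mean minus the normal-nest mean. Then estimate the differences between these effects, called interaction contrasts, with confidence intervals.

A similar deficit in all three controls that shrinks with clodronate supports a microglial role in poor rearing itself. A deficit confined to empty liposomes suggests a vehicle interaction. One present in both injected controls but absent from uninjected rats implicates the procedure.

Evidence for such combined effects is thin, so also compare microglia about 24 hours after saline or empty liposomes, including the percentage of unbranched cells. Meanwhile, report that depletion prevented a deficit seen in rats given empty liposomes, and that this deficit may require the liposomes or the procedure.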